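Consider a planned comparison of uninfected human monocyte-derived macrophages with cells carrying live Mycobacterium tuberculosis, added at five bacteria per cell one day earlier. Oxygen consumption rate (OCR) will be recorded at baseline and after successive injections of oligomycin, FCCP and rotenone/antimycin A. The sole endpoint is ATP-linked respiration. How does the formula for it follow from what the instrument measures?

Begin with what contributes to each reading.

1. The instrument reports all oxygen consumption in the well. At baseline, this includes respiration that drives ATP synthesis, A, respiration that balances proton leak, L, and non-mitochondrial consumption, N. Thus baseline OCR = A + L + N.

2. Oligomycin blocks ATP synthase and removes A. Under the assay's usual assumption that the other terms hold steady across this injection, post-oligomycin OCR = L + N.

3. FCCP then uncouples the mitochondria, and rotenone/antimycin A shuts down their electron transport. The remaining OCR is normally taken as N.

4. In human macrophages with this heavy, live infection, prior FCCP adds an excess, E, to that last reading. Thus final OCR = N + E, which is higher than baseline.

5. Subtracting final OCR from baseline gives A + L − E, and subtracting it from post-oligomycin OCR gives L − E. This is why the usual basal respiration and proton leak come out negative in such cells. An experiment seeking either would need N from matched wells that never receive FCCP, for each condition.

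6. Here the only quantity sought is A. Subtracting the second reading from the first gives (A + L + N) − (L + N) = A. Both readings are taken before FCCP enters the well, so E appears in neither.

7. Heavy infection also raises N without any FCCP. However, N cancels within each well, so a higher background in infected cells does not carry into the comparison.

The inflated reading never enters this endpoint, and additional FCCP-free wells would correct nothing. Keep the planned layout, calculate baseline OCR minus post-oligomycin OCR for every well, and compare infected with uninfected cells as usual.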